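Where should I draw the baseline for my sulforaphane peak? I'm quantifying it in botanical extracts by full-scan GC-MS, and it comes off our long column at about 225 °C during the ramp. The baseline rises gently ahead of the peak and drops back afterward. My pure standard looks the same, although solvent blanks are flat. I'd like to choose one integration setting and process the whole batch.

Before integrating, take a spectrum from that rise and extract m/z 113 over the entire chromatogram. If it matches 3-butenyl isothiocyanate (3-BITC), your sulforaphane is decomposing as it travels through the column. No baseline choice recovers it, and a colder inlet won't help. The normal, early 3-BITC peak can stay tiny throughout, because it reflects only inlet breakdown.

Get the compound off at 150 °C. For a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column at 1.5 mL/min helium, follow 1 minute at 60 °C with 10 °C/min to 150 °C, and wait 14 minutes. A longer column needs a longer wait. After elution, heat at 20 °C/min to 280 °C for 10 minutes. A 225 °C inlet with a 20:1 split and a 250–290 °C transfer line are gentle enough.

With the hump gone, check that 3-BITC makes up under 1% of the two compounds' combined area in your standard, then recalibrate and rerun. This advice rests on limited evidence, so confirm that the response relative to an internal standard improves.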